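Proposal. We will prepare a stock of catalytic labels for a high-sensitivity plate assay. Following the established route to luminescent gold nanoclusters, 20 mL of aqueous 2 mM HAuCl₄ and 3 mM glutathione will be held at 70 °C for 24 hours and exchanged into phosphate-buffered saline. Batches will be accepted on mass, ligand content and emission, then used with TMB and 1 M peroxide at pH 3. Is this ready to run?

Review. The route is well established, but for an application other than yours, and none of the acceptance tests measures what the labels have to do. That combination lets a weakness persist indefinitely: the method was never tuned for the new function, and quality control never looks at it.

Your mixture will heat at about pH 2. This gives luminescent clusters, but their peroxidase-like activity is only about a thirtieth of that obtained at pH 10. The chemical explanation is uncertain, and the two products are alike in mass and ligand content. You would approve a sluggish stock and might then blame the poor sensitivity on other parts of the assay.

Please amend the synthesis before starting. Once gold and glutathione are mixed, and before any heating, add 280 µL of 1 M NaOH in place of the same volume of water, adjusting to about pH 10 if necessary. Make a small unadjusted batch alongside it. Accept stock on its initial rate at 652 nm, corrected for a cluster-free blank and compared with that control at equal gold concentration. If the advantage is slight, recheck the synthesis pH and try several NaOH doses. Your assay at pH 3 is correct and should stay as written.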